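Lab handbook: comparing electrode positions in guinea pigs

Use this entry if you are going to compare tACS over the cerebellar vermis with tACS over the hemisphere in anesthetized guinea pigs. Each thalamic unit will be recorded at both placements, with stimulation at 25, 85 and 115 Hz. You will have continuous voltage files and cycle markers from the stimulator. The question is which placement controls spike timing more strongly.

A quick comparison of ordinary phase-locking values could favor the wrong placement, because precise firing at two opposite phases can score near zero. Cerebellar stimulation produces such firing in the thalamus of anesthetized rats. It has not been established in guinea pigs, so test for it at both placements.

1. Subtract a moving 40-cycle average, then detect spikes. Notching out the stimulus frequency would leave its harmonics.
2. Plot each unit's spike phases θ for every placement and frequency, so that you can see the shape of the response.
3. Compute PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))| in every condition. The first suits a lone peak, and the second stops opposite peaks from canceling.
4. Require the larger score to exceed 4.2/√N for N spikes, since chance scores rise as counts fall.
5. When PLV2 passes and exceeds PLV1, review waveforms and residual artifact by phase. Artifact or dropped spikes can fake paired peaks, so correct any you find and recalculate.
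6. Compare placements on the larger score and the fraction of units passing, and show both scores so that changes in shape remain visible.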